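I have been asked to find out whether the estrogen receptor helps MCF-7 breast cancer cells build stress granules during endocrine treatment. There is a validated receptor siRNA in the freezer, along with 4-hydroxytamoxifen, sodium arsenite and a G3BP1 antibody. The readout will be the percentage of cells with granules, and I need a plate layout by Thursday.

Most people would try 500 µM arsenite, but stress that strong can override a supporting factor. Blocking the pathway should lower the assembly threshold, so I will give control-siRNA cells antagonist or vehicle for 24 hours, then 0, 10, 20, 50 or 100 µM arsenite for an hour. I want the lowest dose that produces clear granules only with antagonist. That is about 20 µM in prostate cells, but mine may differ. Under that combination, I will compare knockdown with control at 30, 60 and 75 minutes, expecting a delay that late fixation would miss.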